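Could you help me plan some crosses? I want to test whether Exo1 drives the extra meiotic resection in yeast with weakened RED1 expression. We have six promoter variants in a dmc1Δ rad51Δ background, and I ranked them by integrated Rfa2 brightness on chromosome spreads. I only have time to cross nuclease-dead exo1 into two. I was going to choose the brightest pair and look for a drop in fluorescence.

Hold the crosses until you have checked that ranking. Lowering Red1 makes large RPA clumps in DAPI-poor areas more frequent, and these appear even without resection. Your brightest pair may simply aggregate the most RPA.

1. Restain with matched rad50S strains, which break DNA but leave it unresected. Use Zip1-positive nuclei collected before spindle separation.
2. Set clump thresholds for size and weak DAPI on those controls. Score at least 100 nuclei per strain blind, recording clumps separately.
3. Keep every scored nucleus, but measure only clump-free chromatin within an unfilled mask. Subtract that area multiplied by per-pixel background. Distrust the ranking if rad50S stays well above baseline or small threshold changes reorder it.
4. Let a hotspot Southern choose the pair, since the image correction is unvalidated. Long resection removes restriction sites, so rank variants by the share of lane signal in bands above the parental fragment, less its starting value. Check break abundance separately.

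Use the same blot to test the exo1 derivatives. Persistent clumps could hide a real shortening of tracts.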